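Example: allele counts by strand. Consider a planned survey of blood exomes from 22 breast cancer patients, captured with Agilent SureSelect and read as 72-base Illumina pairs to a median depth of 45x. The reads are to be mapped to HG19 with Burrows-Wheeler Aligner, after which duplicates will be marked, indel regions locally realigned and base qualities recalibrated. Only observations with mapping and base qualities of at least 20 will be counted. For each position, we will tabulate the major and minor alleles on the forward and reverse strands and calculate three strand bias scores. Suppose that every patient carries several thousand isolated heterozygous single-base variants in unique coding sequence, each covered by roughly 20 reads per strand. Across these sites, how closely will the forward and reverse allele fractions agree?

I start from the fact that a true heterozygote has each allele on half its chromosomes, and either chromosome can yield a forward or reverse read. With 20 independent reads, each strand's allele fraction has a standard deviation of √(0.25/20), or about 0.11. The difference between strands therefore has a standard deviation of about 0.16, before any technical bias.

Could capture separate them further? SureSelect baits target one strand, but a captured fragment is amplified and sequenced from both ends. Bait position can unbalance forward and reverse depth, while a mismatch to the bait can slightly favour the reference allele. That preference should affect both orientations similarly, shifting their fractions together.

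I also wonder about mapping and sequence-dependent errors, which can be specific to one direction. However, a single mismatch in a 72-base read from unique sequence rarely prevents alignment, and the quality filters remove many doubtful bases. Even an extra strand difference with a standard deviation of 0.05 would only raise the total from 0.158 to 0.166. I would expect occasional outliers, with little effect on the bulk of these sites.

Finally, overlapping mates could count one molecule on both strands and make agreement look too good. With typical inserts of roughly 150 to 250 bases, two 72-base reads overlap little, so this should be minor.

I therefore expect agreement about as close as binomial sampling allows. Both fractions should average near 0.5 for the non-reference allele, perhaps slightly below, with a mean signed difference near zero. At individual sites, the absolute difference will average roughly 0.12 to 0.13, and about 95% will fall within 0.30. A split of 8 out of 20 on one strand and 12 out of 20 on the other is ordinary, and the three scores will mostly reflect sampling noise.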